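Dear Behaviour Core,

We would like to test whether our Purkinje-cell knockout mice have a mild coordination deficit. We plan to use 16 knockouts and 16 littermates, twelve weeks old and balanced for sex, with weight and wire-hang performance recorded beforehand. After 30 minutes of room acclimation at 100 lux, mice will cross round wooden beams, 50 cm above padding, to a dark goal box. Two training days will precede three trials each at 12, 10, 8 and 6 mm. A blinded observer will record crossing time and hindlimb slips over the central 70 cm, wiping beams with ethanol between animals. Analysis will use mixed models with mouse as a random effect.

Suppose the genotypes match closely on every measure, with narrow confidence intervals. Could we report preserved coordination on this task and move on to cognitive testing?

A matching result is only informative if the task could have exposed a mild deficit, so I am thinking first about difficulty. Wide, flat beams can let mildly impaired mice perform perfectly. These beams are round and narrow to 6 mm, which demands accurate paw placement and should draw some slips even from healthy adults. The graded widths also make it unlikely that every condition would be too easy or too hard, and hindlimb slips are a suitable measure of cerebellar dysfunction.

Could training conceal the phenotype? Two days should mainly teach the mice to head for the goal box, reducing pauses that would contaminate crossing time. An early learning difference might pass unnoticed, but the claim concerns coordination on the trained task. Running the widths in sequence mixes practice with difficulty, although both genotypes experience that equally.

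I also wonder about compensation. Could a knockout cross in a different way and still earn the same time and slip count, which are all you record? Clasping the beam and crawling could keep slips low. What logic would not predict, and a small amount of experimental evidence suggests, is that crawling can also be about as fast as walking. This does not hold in every line or lab, so I would check yours before claiming preserved coordination.

Keep the protocol and add scoring of crossing style. First fix the definitions: walking keeps the belly clear with paws stepping on top, crawling means dragging the belly or clasping the sides, and a fall, jump or rescue is a failure. Next, film all three trials at each diameter from the side and classify them blind. Then note whether each mouse walked at least two of its three attempts, and compare genotypes by Fisher's exact test at each diameter, using a threshold of 0.0125. Examine all four, since a difference may appear only on the intermediate beams or the narrowest.

More crawling in knockouts of normal weight and strength would support a coordination deficit despite matching times. Report no detected impairment only if style and failures match too.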